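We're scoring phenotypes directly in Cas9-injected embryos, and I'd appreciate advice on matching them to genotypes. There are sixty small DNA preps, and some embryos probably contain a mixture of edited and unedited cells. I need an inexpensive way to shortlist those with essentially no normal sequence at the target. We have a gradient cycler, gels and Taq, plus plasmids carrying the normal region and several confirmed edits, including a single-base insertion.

Use a nested PCR in which only intact sequence yields a band. Ordinary conditions may not achieve that: with 1.5 mM MgCl₂, Taq can prime across tiny indels, making completely edited embryos appear partly normal. Spend most of your effort on the calibration.

**Prepare templates.** Amplify 400–500 bp spanning the target under routine conditions. An empty lane is uninterpretable, as large deletions and failed reactions both produce one.

**Design the inner pair.** One primer covers 20 bases along the protospacer and finishes just short of the PAM, or on its first base to help reject neighboring insertions. The other has a similar Tm and sits 150–200 bp downstream.

**Calibrate temperature.** Test normal and edited plasmid products across a gradient that includes Tm +4 °C. Regular master mix can discriminate at 16–30 cycles, but experience is inconsistent between labs, so watch the insertion control.

**Calibrate magnesium too.** Compare 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂ in 10 mM Tris pH 8.3 and 50 mM KCl. Use 0.5–1 ng first-round product and 0.2–0.5 U Taq per 25 µl, with 200 µM dNTPs. Nucleotides sequester magnesium, so never vary them or the carryover. Denature at 95 °C for 1 minute, then cycle 40–45 times through 95 °C (15 seconds), annealing around Tm or higher (10 seconds) and 72 °C (40 seconds).

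**Fix the conditions.** Find where normal template stops amplifying and move slightly up, until three replicates work and all mutants remain negative. The window is narrow, often within 0.8–1.0 mM. A mismatch-discriminating Taq is your fallback.

**Mimic mosaics.** Dilute normal into edited template. Roughly 1% can register, but validation is limited, so confirm performance with inputs as scarce as yours.

**Screen.** Run standard and selective reactions with normal controls. Shortlist embryos positive in round one but negative selectively, then sequence, because in-frame changes can preserve function. Indels outside the five bases preceding the PAM may pass as normal.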